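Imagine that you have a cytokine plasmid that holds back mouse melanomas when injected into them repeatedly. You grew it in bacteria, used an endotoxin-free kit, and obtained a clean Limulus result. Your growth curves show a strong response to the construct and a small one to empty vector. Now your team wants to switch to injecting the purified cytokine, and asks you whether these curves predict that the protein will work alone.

A clean Limulus result does not exclude every bacterial immunostimulant, so your cytokine may have had a hidden adjuvant. Subtracting the vector's effect as CpG background would miss that cooperation.

Before predicting anything, extract both plasmids three times with Triton X-114. Each time, mix in 0.03 volumes of equilibrated detergent, chill, warm to 37°C, spin at room temperature, and keep the upper phase. Precipitate the DNA and retest it beside the original preparations and saline, since evidence for this precaution is sparse. If efficacy fades, your protein may need an adjuvant too.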